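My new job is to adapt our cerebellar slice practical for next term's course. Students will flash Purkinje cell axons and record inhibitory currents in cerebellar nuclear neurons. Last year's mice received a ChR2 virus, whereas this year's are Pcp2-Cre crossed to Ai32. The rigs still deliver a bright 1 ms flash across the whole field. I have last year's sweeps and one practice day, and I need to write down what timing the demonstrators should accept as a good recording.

Copying last year's limits could make good cells look too slow. If the allele gives less ChR2, the axons should take longer to reach threshold. My first impulse is to relax the jitter limit as well, but that does not follow. With bright light and many converging axons, the extra wait should be nearly identical on each trial, and adding a constant changes only the mean. I therefore expect later currents that line up just as tightly.

On the practice day I will match last year's light power and temperature, mark onset on individual sweeps, and calculate a mean and standard deviation per cell. I will also plot onset against sweep number to catch drift. The difference between the two years' average latencies tells me how far to move the acceptable range. The jitter limit stays where it is.

The evidence for this comes from a different pathway, so I will confirm that the two sets of standard deviations overlap. If onsets scatter or responses fail, I will vary light power before loosening anything.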